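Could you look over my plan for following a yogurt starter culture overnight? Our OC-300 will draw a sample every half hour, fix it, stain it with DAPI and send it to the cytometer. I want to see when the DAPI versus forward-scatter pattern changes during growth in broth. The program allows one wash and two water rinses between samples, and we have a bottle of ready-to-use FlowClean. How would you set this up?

Dilute the FlowClean to 1% by adding 5 mL to 495 mL of ultrapure water. After each measurement, wash the entire sample path with it, then rinse twice with ultrapure water.

Despite the label, neat cleaner can distort DAPI patterns, as can a 10% solution, probably because residue attacks the next sample. You could mistake that for a growth change. Neat cleaner also removes cells little better than water.

Expect about 1–4% carryover even at 1%. Evidence covers few species, so check your starter using water blanks and manually stained aliquots.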